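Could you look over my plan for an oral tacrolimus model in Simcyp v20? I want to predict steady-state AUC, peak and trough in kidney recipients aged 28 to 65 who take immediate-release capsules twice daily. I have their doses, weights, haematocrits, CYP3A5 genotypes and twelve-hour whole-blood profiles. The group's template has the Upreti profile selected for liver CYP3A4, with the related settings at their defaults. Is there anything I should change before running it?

You can leave those settings alone and run the model as usual.

They would need attention if you were simulating children. In Simcyp v20, choosing Upreti for the liver leaves intestinal CYP3A4 at the adult level at every age. In children with kidney transplants, that pairing overpredicts oral tacrolimus AUC about twofold. A paediatric modeller should start with Upreti in both organs and, because results differ between labs, check both gut settings against their own data.

Your youngest patient is 28, however. Childhood maturation curves do not apply to anyone in your group, so the way they are paired cannot affect your predictions. An adult level of gut enzyme is just what you want.

Here is how to proceed.

1. Select an adult population, and match its age range, sex ratio and body weights to your recipients.
2. Enter their haematocrits and represent their CYP3A5 genotypes. Tacrolimus partitions heavily into red cells, and CYP3A5 expressers clear it faster, so both affect the concentrations you measured.
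3. Enter the actual doses, the immediate-release formulation and the twelve-hour interval, and simulate long enough to reach steady state.
4. Request whole-blood concentrations, so that the output matches your samples.
5. Calculate AUC over the dosing interval, peak and trough in the same way for the simulated and measured profiles.
6. Divide each prediction by its observed value, and overlay the concentration curves to see where they depart from each other.

If the fit is poor, look at the adult model's inputs, such as absorption, clearance and interacting medicines. Copying a childhood curve into the gut would do nothing to repair it. Keep the template's maturation settings and go ahead with the adult simulation.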